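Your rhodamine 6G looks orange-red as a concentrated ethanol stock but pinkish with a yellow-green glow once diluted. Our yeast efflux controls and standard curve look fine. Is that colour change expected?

Yes, that is normal for rhodamine 6G. It absorbs most strongly in the green, at around 530 nm, so a dilute solution looks pinkish in transmitted light, while its fluorescence at around 550 to 555 nm gives the yellow-green glow. A concentrated stock absorbs a wider stretch of blue and green and reabsorbs much of its own emission, so it looks orange-red. Moving from ethanol to buffer also shifts the spectrum by a few nanometres.

With your efflux controls and standard curve behaving, there is nothing to fix. Keep the stock dark and tightly capped so that evaporation doesn't concentrate it, make the standards in your assay buffer, and carry on.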